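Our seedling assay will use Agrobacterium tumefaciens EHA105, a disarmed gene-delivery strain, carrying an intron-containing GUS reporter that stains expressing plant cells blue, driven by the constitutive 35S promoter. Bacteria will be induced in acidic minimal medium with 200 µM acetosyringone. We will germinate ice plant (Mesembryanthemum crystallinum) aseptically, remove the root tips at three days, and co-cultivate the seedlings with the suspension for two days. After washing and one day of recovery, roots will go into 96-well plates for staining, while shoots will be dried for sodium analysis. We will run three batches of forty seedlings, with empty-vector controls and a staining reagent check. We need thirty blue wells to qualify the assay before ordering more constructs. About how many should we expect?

Thirty blue wells from 120 seedlings means a quarter of the roots must stain, or nearer 28 percent if handling loses a tenth. That sounds modest for a strong strain, but only roots are being scored, so a good rate per seedling could be misleading.

Induction seems unlikely to limit things. Acidic medium and 200 µM acetosyringone are ample, and three days from first contact is enough for transient GUS to accumulate. Bacterial staining should not inflate the count either, because bacteria cannot splice the intron, and the empty vector will reveal plant background.

Where the DNA arrives matters more. The 35S promoter works in roots, but only in cells that receive it. In young seedlings immersed in A. tumefaciens, transient expression often favours cotyledons, with much less in roots. Cutting the tip provides a wound, yet also removes the dividing cells. A cut face 0.2 mm across, with cells 20 µm wide, exposes only about a hundred cells, some fatally damaged. Cotyledons with several square millimetres of surface offer thousands. Even at an equal, illustrative delivery rate of one cell per thousand, most shoots would stain while only a tenth of root stumps would. Delivery along the intact root could add to that, but I would not rely on it. Nor will GUS travel down from the shoot, so the likeliest positive tissue risks being dried unexamined.

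Could sampling luck close the gap? At ten percent, I get twelve positives with a standard deviation just over three, far short of thirty. Poorer root susceptibility would push that towards zero, and the reagent check would not explain why.

My forecast is about five blue wells, plausibly zero to fifteen. I am moderately confident you would miss thirty, though unsure of the exact count. Before committing all three batches, stain a small pilot of whole seedlings, and base qualification on whichever tissue actually expresses.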